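Throwing away a quarter of the reads can help SOAPdenovo-Trans, a program that pieces RNA sequences together, recover more genes. The gentle cleaning that suits rival programs serves it badly, probably because leftover errors disrupt it more.

My other reading concerned APE1, a DNA repair enzyme. In standard buffer it barely cuts damaged sites carrying a peptide, yet with less magnesium and slight acidity it cuts them slowly, for unknown reasons. Both apparent failures depend on conditions borrowed from another case.

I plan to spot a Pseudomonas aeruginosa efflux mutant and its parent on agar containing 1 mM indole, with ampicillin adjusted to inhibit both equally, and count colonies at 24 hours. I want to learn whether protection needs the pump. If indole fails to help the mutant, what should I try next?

My indole dose is borrowed too, and a borrowed condition can hide an ability that is still there. The mutant is my peptide-bearing site, so I could wrongly declare the pump indispensable. Adjusting ampicillin doesn't remove that risk.

Mutations can change how much indole protects. Efflux mutants can need less, though that comes from qualitative observations and not from these analogies. Next I'll run 0, 0.05, 0.1, 0.25, 0.5 and 1 mM, with and without ampicillin, in separate containers because the vapour protects. If nothing appears, I'll try 2 mM, if tolerated, and neighbouring ampicillin doses. Reproducible protection anywhere will mean that the pump isn't strictly required.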